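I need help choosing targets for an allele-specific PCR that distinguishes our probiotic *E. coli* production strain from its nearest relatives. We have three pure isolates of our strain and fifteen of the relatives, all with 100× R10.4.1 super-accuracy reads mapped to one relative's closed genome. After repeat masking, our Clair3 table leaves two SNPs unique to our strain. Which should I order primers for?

Rebuild the table before ordering. Clair3's `--haploid_precise` can silently drop real SNPs as heterozygous. A relative might therefore share your supposedly unique allele, while a better target, dropped from all three production isolates, is never listed. Allowing every heterozygous call would mostly add false targets.

Combine separately filtered Clair3 and BCFtools candidates, including repeats with unique mapping and ordinary depth. Genotype all eighteen isolates from base counts, using N unless both strands clearly agree. Cross-check the closest relatives with polished assemblies. This rescue is unbenchmarked, so confirm your shortlisted targets with Illumina.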